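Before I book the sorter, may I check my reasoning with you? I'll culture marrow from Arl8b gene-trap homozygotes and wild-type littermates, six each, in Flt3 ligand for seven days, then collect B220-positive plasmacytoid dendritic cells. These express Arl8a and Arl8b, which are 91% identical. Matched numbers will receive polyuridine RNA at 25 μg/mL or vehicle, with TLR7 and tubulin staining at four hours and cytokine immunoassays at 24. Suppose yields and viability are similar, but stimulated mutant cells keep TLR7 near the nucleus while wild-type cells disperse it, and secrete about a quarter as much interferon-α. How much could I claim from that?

The obvious reading is that these cells need Arl8b to move TLR7 outward and mount a full interferon-α response. That fits its role in linking lysosomes to kinesin, and similar yields and viability argue against simply having fewer or sicker cells.

What could undo it? Gene traps can leak, and a paralogue as close as Arl8a might compensate. But either would pull the mutants towards wild type. That would matter if you saw no difference, whereas you would have altered localisation and a roughly 75% drop in secretion. Any residual Arl8b or extra Arl8a evidently wouldn't be enough, and at most you would be underestimating the effect of complete loss. You just couldn't call the remaining quarter Arl8b-independent.

So the reading holds. If the result is consistent across your six mice per genotype, you can claim that Arl8b is required for normal TLR7 dispersal and full interferon-α production after polyuridine stimulation, and that Arl8a cannot fully substitute. Present the causal link between positioning and secretion as your model, and book the sorter.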